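A hasty reader of a yeast blot would call a Chk1 mutant unphosphorylated because it lacks the slower band seen with the normal protein. Yet a small modified fraction can emerge once the protein is enriched and probed with a phosphate-specific antibody.

Likewise, fly gut stem cells appear to lack Notch signalling when viewed with a reporter that lights up their strongly signalling neighbours. A more sensitive reporter finds it in both. Each standard test passes its easy case while missing a faint one.

**Exercise**

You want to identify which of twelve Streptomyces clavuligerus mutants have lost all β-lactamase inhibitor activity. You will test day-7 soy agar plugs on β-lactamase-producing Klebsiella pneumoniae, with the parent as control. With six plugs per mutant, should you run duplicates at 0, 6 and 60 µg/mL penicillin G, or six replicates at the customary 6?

**Solution**

Claiming total loss requires sensitivity to remnants, which a test suited to full activity may read as zero. The parent matches normal Chk1 and the bright gut cells, and a leaky mutant matches their faint counterparts. It could be misclassified as inactive, probably because the enzyme it leaves working can handle a low penicillin dose.

Choose the three doses. Here the gain comes from more penicillin, with no change of detector: weak inhibition missed at 6 µg/mL can appear at 60. Neither replication nor the parent's wide zone tests for this. Verify confluent growth at 60 and no clearing by sterile plugs, and use the penicillin-free plate to recognise antibiotics. Score zones only at 60 as probable residual activity, and three blanks as "not detected".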